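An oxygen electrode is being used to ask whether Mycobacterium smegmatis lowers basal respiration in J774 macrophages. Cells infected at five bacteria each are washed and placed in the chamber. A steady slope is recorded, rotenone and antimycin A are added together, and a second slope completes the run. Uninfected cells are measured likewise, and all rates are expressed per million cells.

Write the first rate as M + B, mitochondrial consumption plus background. The inhibitors remove M, leaving B + E, where E is any extra background provoked during the assay. Their difference is M − E.

In heavily infected macrophages, giving FCCP before the inhibitors can make E larger than M. The difference turns negative, and B must be measured in matched samples without FCCP.

Here the inhibitors follow baseline directly, so that source of E is absent. Calculate basal respiration as the first rate minus the second for each sample.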